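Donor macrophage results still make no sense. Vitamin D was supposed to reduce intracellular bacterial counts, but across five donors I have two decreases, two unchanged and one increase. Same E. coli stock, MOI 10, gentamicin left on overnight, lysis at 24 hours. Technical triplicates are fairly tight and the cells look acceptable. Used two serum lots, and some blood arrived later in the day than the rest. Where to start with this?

Start by plotting each donor's log treated-to-vehicle ratio, marked by serum lot and blood delay. My best bet is a small effect swamped by donor variation, since tight triplicates only show consistent pipetting, and vitamin D's benefit is better established for mycobacteria than for E. coli.

Serum is the next suspect, because lots differ in vitamin D metabolites and binding protein. Delayed blood can also alter the cells. Five donors can't separate these, so use one lot and a fixed processing time, and test both lots on one donor's cells if the plot suggests a split.

Next run, pretreat for 24 hours with 10 to 100 nM calcitriol from a fresh, light-protected aliquot, alongside matched vehicle, and keep it present after infection. Precursor forms depend on conversion, which adds variability. Use gentamicin at 100 µg/mL for an hour, then 10 to 20 overnight, since high doses can reach intracellular bacteria. Plate at 2 and 24 hours and count cells in parallel wells, because increased uptake can hide better killing.

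The most useful addition is qPCR for CYP24A1 and CAMP. If neither rises, check the compound and dosing. If both rise but survival ratios show no consistent shift across six to eight donors, vitamin D probably has little effect in this model.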